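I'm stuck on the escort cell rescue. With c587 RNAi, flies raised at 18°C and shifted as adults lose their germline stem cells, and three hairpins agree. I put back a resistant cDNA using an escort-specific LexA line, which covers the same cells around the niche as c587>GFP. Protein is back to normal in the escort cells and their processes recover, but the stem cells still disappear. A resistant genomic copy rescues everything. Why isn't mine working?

My best bet is cap cells, which your LexA line misses. c587 RNAi can deplete them without visible GFP, even after 18°C rearing, probably through weak or earlier Gal4 activity. The recovered processes suggest your cDNA works.

Stain rescued flies on your usual schedule, comparing their cap cells (identified by position and Lamin C) with control cap cells. If they're depleted, restore the cDNA there too, confirming by staining. Rescue would show that cap cells need the gene.

If they're normal, consider fat body and brain, where c587 is also active. Drive a resistant UAS cDNA with c587, alongside a UAS-GFP control for Gal4 dilution. If it rescues, try adult-only knockdown with fat body and neuronal drivers. You can also spare escort cells with your LexA line and LexAop-Gal80, though continued loss wouldn't distinguish cap cells from other tissues.

If the cDNA fails with protein restored in both cell types and under c587, suspect a missing isoform, and check which transcripts the ovary makes before building another.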